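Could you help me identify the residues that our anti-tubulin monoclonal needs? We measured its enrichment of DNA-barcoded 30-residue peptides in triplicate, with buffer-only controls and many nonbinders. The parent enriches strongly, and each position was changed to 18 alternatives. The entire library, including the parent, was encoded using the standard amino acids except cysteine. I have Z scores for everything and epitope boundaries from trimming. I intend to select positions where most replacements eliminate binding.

Your intended analysis is appropriate. The substitution that needs special handling in this assay is a newly introduced lone cysteine, which tends to depress enrichment wherever it sits and can make an irrelevant position look important. None of your peptides contains cysteine, so there is no such penalty to estimate or correct.

First, check that the replicates agree, and average the three Z scores for each variant. Next, count the replacements at each position that abolish binding. With a strong parent, a mean Z below 5 is a reasonable working cutoff. Requiring at least 12 of your 18 replacements to fail is a close adaptation of the working rule of 12 out of 19 for a complete scan. State that adaptation in your methods.

Then lay the selected positions over your trimming map and check that they fall inside its boundaries. Your majority requirement already guards against isolated high or low scores caused by sequence context. Report the qualifying positions as critical for recognition, and use an independent binding measurement if you also need affinities.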